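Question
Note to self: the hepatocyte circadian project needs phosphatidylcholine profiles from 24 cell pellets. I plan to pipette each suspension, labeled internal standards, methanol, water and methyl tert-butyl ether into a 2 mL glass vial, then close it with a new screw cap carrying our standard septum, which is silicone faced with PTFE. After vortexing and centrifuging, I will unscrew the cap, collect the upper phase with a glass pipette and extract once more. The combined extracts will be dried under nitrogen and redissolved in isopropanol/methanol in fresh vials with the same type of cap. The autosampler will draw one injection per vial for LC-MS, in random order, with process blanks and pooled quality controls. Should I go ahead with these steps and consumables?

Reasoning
The thing to ask is whether anything besides circadian time could differ among these 24 samples and reach the phosphatidylcholine signal. The septum is the first suspect, since MTBE can swell silicone and draw out siloxanes that interfere with electrospray. But follow what the solvent actually touches. During vortexing it meets glass and the PTFE face, which resists it well. You add everything before capping and unscrew the cap to collect, so no needle opens a path to the silicone during extraction.

What about the autosampler, where the septum does get pierced? By then the MTBE has been dried off, the vial and cap are fresh, and the sample is injected only once. There is no later injection from a vial that has stood with a punctured seal. With one injection per vial, that holds for the pooled controls too. Any background from the single puncture should also show up in the process blanks.

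Then there is unequal recovery. MTBE evaporates readily, and you won't collect exactly the same amount of upper phase each time. However, the labeled standards go in before extraction and share those losses, while the second extraction reduces the variation. With this solvent system the lipids are in the upper layer, so you are collecting the right phase without passing through the pellet. Isopropanol with methanol should redissolve phosphatidylcholines well.

Could processing create a false rhythm? Instrument drift might do so if you injected in time order, but the order is random and the pooled controls track it. Oxidation of unsaturated species is limited by drying under nitrogen. Other lipids may themselves cycle and change ion suppression, although chromatography and labeled standards are the usual, reasonable protection against that. Nothing you describe points to an unusually severe case.

I can't find a credible route by which these consumables or steps would distort the time course, and I'm quite confident about the caps in particular, because their PTFE barrier stays intact whenever it matters. Go ahead with the extraction as you have planned it.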